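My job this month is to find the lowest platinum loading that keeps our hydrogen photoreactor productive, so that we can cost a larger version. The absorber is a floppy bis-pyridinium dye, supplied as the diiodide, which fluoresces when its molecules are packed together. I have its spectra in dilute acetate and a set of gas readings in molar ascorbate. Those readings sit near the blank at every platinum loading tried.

First I must get the dye assembled in the reactor liquid, by titrating in sodium iodide until its fluorescence quantum yield levels off and microscopy reveals particles. Until then, a flat platinum curve tells me nothing about cost.

The two iodides supplied with each molecule are swamped by ascorbate, which probably replaces them and leaves the dye dissolved and inactive. Ionic strength will not rescue it. Nor can I borrow conditions from acetate, where less than a millimolar of iodide may suffice, because molar ascorbate may need tens of millimolar. Platinum can keep working at those levels.

For each vial I will combine dye, donor and platinum, then add the chosen salt dose quickly. I will bracket 8 µM platinum while holding everything else fixed. One control gets water instead of salt, and one reacted sample gets filtered so I can assay both fractions.

The larger reactor also needs the same unheated preparation. Annealed crystals might deliver only a tenth as much gas. Evidence beyond one dye family is lacking, so I will test a heated portion before anyone designs a warm mixing step.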